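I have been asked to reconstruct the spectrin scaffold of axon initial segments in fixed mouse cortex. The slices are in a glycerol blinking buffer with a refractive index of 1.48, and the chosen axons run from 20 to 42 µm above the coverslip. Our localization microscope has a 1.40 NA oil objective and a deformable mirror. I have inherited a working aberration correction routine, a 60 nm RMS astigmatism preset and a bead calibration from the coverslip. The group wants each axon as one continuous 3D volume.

My first thought is to correct the aberrations and load the preset. But 1.48 still differs from the oil's 1.518, so spherical aberration builds with depth. The mirror removes the lower orders, and what remains makes astigmatic spots rounder. The bead calibration would read those spots as close to focus, flattening each plane into a slab.

Could I just recalibrate? Axial error is roughly the uncertainty in the width difference, wx − wy, divided by its slope against z. A new calibration leaves that slope shallow. I need more astigmatism as I go deeper, enough to keep the curve constant.

1. I will record wx − wy against z near the coverslip as my reference.
2. I will simulate vectorial point spread functions from 20 to 42 µm, using the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here d is depth, ns is 1.48, ni is 1.518 and ρ is normalized pupil radius.
3. I will refocus and subtract only the modes our mirror corrects. This matters most, because simulating perfect correction would hide the problem.
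4. I will add trial astigmatism amplitudes, fit the spots with our usual software and tabulate the best match to the reference at each depth.
5. At each site, I will measure depth, pre-correct spherical aberration and optimize the mirror on blinking molecules.
6. I will add the tabulated amplitude and record overlapping planes.
7. I will assign z from the matched curve, correct drift and focal shift, and merge.

Before any long run, I want to see spots elongate in perpendicular directions above and below focus. Stage steps, scaled for focal shift, should give matching z shifts, and shared structures should coincide between planes. Crisp spectrin stripes in the lateral view would tell me nothing about z.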